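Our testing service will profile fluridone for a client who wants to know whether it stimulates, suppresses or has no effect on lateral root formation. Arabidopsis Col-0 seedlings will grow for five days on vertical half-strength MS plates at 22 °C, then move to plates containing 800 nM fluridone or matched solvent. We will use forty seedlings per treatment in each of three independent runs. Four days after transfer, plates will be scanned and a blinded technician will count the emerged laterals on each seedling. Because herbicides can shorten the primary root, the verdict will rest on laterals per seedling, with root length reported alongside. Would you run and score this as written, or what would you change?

The endpoint must reflect laterals formed under treatment. A lateral root is specified near the growing tip, initiates behind it and emerges several days later. A five-day-old seedling therefore arrives on the treatment plate already carrying specified sites and primordia, most of them invisible on a scan.

Four days later, the emerged laterals will lie largely on that older stretch of root. Tissue grown after transfer will have had little time to produce visible branches, even in controls. The total count thus mainly measures the outgrowth of sites established before exposure. Fluridone blocks carotenoid synthesis, and with it the supply of abscisic acid and other signals, so it need not affect specification and emergence in the same direction. Suppression of new sites could read as no effect, or even as stimulation if existing primordia emerge sooner.

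Separating the two requires a mark at the root tip on transfer and enough time for the new segment to branch. Seven days should give controls a usable count there. At roughly a centimetre of growth per day, roots placed high on a standard 12 cm square plate should still fit.

The remaining choices hold up. Dividing by root length could turn simple shortening into apparent stimulation, so counts per seedling with length alongside are appropriate. Matched solvent and identical transfer cover vehicle and handling effects, while blinding and three runs of forty are ample for a useful comparison. Bleaching may contribute to reduced branching, but that concerns mechanism, and the client has asked only for the direction of the effect.

Make two changes: mark each primary root tip at transfer, and scan at seven days. Base the verdict on emerged laterals per seedling below the mark, reporting those above it and root length alongside. Keep everything else. It is very likely that the original count would be dominated by pre-existing sites; that this would change the verdict is a real but unproven risk.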